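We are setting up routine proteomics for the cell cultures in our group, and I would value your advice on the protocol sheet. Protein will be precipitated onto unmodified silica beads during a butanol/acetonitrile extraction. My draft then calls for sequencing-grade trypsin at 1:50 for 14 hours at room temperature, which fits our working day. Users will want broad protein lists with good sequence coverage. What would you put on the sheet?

I would replace the overnight step with the rapid protocol, which identifies some 25–30% more proteins from such samples. Specify 100 µL of the supplier's digestion buffer, with 5 mM TCEP and 20 mM chloroacetamide, for beads bearing 100 µg of protein. Users should add heat-stable rapid trypsin at 1:25, shake at 60 °C and 1,000 rpm for one hour, collect the supernatant, add 50 µL of 2.5% trifluoroacetic acid, and desalt.

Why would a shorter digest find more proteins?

The cause is unknown. Enzyme, buffer, temperature and time all change, and your draft also uses half as much enzyme. We cannot say that heat is responsible or that a long incubation does damage. The advantage belongs to the complete protocol, and is so far known from one cell line.

Your draft would produce fewer missed cleavages, but that measure ignores every protein left undetected. Have users assess protein and peptide identifications and coverage first. Make the rapid protocol your default, except for assays that cannot tolerate more missed cleavages.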